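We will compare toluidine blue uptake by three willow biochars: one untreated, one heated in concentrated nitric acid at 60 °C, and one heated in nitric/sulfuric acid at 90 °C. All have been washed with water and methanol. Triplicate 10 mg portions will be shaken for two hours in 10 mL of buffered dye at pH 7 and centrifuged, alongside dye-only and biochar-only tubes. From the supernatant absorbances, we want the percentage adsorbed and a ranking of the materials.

No percentage will be calculated until the assay has been validated for that material, dye and pH. Harshly oxidized biochar can release brown fragments even after thorough washing. These apparently bind dissolved dye and can move its band about 35 nm toward longer wavelengths. For a Gaussian band 80–100 nm wide at half height, that alone would lower the reading at the original maximum by roughly a third. Subtracting a biochar-only blank removes the fragments' color but leaves their effect on the dye.

1. We will shake each biochar in dye-free buffer at the assay dose for two hours, centrifuge it, and keep the leachate. Brown color will be treated as a warning.
2. We will record full spectra of the leachates, test supernatants and dye-only controls, and subtract each leachate spectrum from its test spectrum. The main acceptance criterion is that peak position and shape match the control within replicate scatter.
3. We will add known dye concentrations to solid-free leachate and compare the blank-corrected spectra with standards in buffer. Any difference shows interference, since no sorbent is present. The binding mechanism is inferred, and this check is reasoned from it rather than established.
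4. Where shape and response are unchanged, we will report adsorption as 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the residual concentration.
5. Where the band shifts, we will report the leaching and the shift, state that this assay cannot quantify adsorption, and leave the material unranked. We will not read at the new maximum, because free and bound dye may absorb differently. Any figure will require a separately validated method, such as chromatography with spike recovery.

If a batch must be remade, we will try peroxide/sulfuric acid, or nitric/sulfuric acid at no more than 60 °C for no more than 30 minutes. Evidence for these limits is narrow, so replacements will undergo the same validation.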